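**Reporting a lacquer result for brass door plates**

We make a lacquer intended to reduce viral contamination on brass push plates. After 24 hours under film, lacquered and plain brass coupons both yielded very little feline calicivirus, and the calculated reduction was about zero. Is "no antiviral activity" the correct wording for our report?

**Best answer**

Not yet. Copper alloys can inactivate viruses, so your lacquer may be tying with an active surface. Run three sterile plastic dishes alongside both coupon types, treated identically for the same time. In mean log titres, plastic minus brass gives the metal's activity beyond natural decay. Plastic minus lacquered brass gives the finished plate's activity, a nonstandard figure that may include exposed metal. If brass proves active, try a short test with uncovered drops left until dry. Brass may act even then, so confirm that it stays near plastic before judging the lacquer against it.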